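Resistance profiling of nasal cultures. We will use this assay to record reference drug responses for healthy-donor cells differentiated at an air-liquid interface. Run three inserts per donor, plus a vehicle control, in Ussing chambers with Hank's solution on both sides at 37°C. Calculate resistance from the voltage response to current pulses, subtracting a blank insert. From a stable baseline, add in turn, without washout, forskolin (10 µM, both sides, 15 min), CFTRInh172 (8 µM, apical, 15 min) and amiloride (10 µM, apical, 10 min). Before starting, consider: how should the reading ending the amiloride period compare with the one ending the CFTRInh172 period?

The voltage response to a current pulse reports the total ionic conductance of the epithelium, with the cellular and paracellular routes acting in parallel. Forskolin should open CFTR and lower resistance, and CFTRInh172 should reverse much or all of that fall. Neither removes the apical sodium conductance through ENaC, and Hank's solution supplies ample sodium, so amiloride still has a pathway to close. At 10 µM it is well above its submicromolar half-blocking concentration and acts within a minute or so.

One concern is that adding amiloride last could produce misleadingly high readings. Order does affect the size of the step, because resistance is the reciprocal of conductance. As a rough illustration, removing 0.5 mS/cm² from a total of 2.5 raises resistance from 400 to 500 Ω·cm², whereas removing it from 1.5 raises resistance from about 670 to 1,000. The larger step is still caused by ENaC closure. If ENaC were absent, amiloride would do essentially nothing, whatever had preceded it.

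A slowly developing CFTR block could also raise resistance during the final period. However, most of that block should be established within 15 minutes, and any remainder would appear as a continuing drift, distinguishable from the prompt step caused by amiloride. Conversely, a large paracellular leak could hide the step, but it would have to dwarf the sodium conductance, which is unlikely in intact, differentiated healthy cultures.

The resistance ending the amiloride period should therefore be higher than that ending the CFTRInh172 period, and will probably be the highest of the sequence, with no corresponding step in the vehicle control. Its size will vary with each donor's ENaC activity and junctional tightness, and it can be recorded as the reference amiloride response for this drug order.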